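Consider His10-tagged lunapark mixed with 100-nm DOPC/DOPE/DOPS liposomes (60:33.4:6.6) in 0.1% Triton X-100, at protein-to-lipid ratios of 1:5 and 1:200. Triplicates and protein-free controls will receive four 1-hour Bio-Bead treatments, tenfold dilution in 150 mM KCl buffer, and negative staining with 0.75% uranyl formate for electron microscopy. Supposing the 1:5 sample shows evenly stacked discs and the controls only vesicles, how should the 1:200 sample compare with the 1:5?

Let's follow the lipid and protein from the moment we mix them. Triton at 0.1% is about 1.6 mM, enough to dissolve roughly 0.5 mM lipid. If we hold protein constant, 1:200 brings fortyfold more lipid, so at micromolar protein some liposomes could survive and never enter discs.

The Bio-Beads then remove detergent, along with a little lipid and protein, but hardly enough to erase a fortyfold difference. Lipid alone closes into vesicles, so the discs imply that lunapark stabilises open edges. With less protein per lipid, we have less rim available per unit area, which favours wider discs. We shouldn't expect fortyfold wider, because protein can redistribute between faces and rims, and poorly protected sheets will close into vesicles. Tenfold dilution slows further encounters and may shorten weak stacks, but leaves the protein in its membrane.

On the grid, could adsorption, uranyl and drying manufacture the stacks? They can flatten vesicles and clump PS-containing membranes. However, our controls contain the same lipid and don't stack, and drying should give irregular piles. An even repeat fits protein bridges of defined length much better, though cryo-EM would give truer dimensions.

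So at 1:200 we expect wider, less uniform discs, probably in fewer or shorter stacks, with more lipid left as vesicles. Wherever discs stack, their spacing should be about the same as at 1:5, because the bridging cytosolic domains set that distance.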